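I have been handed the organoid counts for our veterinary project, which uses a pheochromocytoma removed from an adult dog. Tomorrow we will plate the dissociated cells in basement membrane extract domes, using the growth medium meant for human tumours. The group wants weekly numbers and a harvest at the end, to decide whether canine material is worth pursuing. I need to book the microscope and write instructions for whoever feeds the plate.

My first instinct is to photograph each dome and its rim, then collect whatever grows biggest. But adult human pheochromocytoma cultures can produce organoids outside the matrix from about two weeks, while an internal web later contracts into a dense cluster. If dog cells do likewise, I could miss the organoids and harvest that cluster instead.

The human evidence is slim and may not transfer, so I need to see the entire well. I will book wall-to-wall 4× scans through the dome's depth at plating and weekly, marking the original outline and inspecting structures at 10×.

My sheet needs separate columns for outside organoids, inside organoid-like structures and dense clusters. I will fix a size threshold, exclude plated aggregates and clusters from yield, and divide by viable cells plated.

Whoever feeds must look first, pipette from a clear spot and check the removed medium. At harvest, I will keep the medium, rinse the floor, dissolve the dome, store clusters separately and rescan. I will allow at least nine weeks before giving up.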